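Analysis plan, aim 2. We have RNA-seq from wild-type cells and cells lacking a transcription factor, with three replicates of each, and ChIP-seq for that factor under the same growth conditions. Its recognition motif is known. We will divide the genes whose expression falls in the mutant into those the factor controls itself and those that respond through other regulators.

The usual first move is to overlap genes with peaks and label the remainder indirect. However, ChIP can overlook occupied sites, about a third for one yeast factor, often near transcription starts. Because rates for other factors are uncertain, we will check recovery of independently established targets.

We will scan every promoter for motifs, including just downstream of the start, and consult another good ChIP dataset. Responsive genes with proximal motifs will remain candidate direct targets, even after two negatives, until tested without crosslinking or antibodies, for example by UV damage footprinting.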